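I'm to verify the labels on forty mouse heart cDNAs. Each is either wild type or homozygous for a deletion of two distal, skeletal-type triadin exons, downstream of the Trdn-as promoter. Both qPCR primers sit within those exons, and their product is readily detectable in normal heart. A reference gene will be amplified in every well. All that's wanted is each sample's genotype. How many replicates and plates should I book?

The obvious fear is that failed cDNA would look like a deletion, but the reference in each well will catch that. More interesting is that I'm relying on a marker with more than one possible source, which can put things in the wrong category. Tumor cells carrying the white-cell marker CD45 get discarded as blood cells that way.

In heart, the Trdn-as promoter does make a sense RNA spliced onto these distal exons, and it may supply much of my signal. To quantify long mRNA, I'd need a forward primer upstream of that promoter.

But I'm only asking whether the exons exist. Either RNA proves that they do, and a homozygous deletion removes the primer sites from both. I'll keep the assay and score presence or absence. Duplicates take eighty wells, so one 96-well plate will hold everything, including known genotypes and no-template controls.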